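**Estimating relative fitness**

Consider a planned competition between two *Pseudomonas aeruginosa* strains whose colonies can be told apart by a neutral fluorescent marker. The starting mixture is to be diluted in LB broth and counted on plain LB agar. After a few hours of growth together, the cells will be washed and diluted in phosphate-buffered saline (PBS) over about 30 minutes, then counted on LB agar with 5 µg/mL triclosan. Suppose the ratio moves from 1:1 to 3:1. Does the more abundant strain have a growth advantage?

Count both the starting and final mixtures on Vogel–Bonner minimal (VBM) agar without triclosan before calculating fitness. VBM recovers PBS-handled cultures as fully as plain LB does. By contrast, LB-triclosan misses roughly 25–80% of such cells, even though the species is intrinsically resistant, and the fraction depends on the strain.

The competitive index is the final ratio of strain A to strain B, divided by the starting ratio. When only the final sample suffers the loss, the following relation holds:

Observed index = true index × (fraction of A recovered ÷ fraction of B recovered).

If A were recovered at 75% and B at 25%, equally fit strains would give an index of 3. Replication would simply reproduce the bias. The supposed shift therefore does not establish an advantage.

Repeat the competition, dilute both samples in PBS, plate on VBM and score each colony type, confirming that the marker is readable there. If the samples contain other organisms, also plate uninoculated material to verify that VBM suppresses them. Infer an advantage only if the VBM index stays above 1 across independent competitions.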